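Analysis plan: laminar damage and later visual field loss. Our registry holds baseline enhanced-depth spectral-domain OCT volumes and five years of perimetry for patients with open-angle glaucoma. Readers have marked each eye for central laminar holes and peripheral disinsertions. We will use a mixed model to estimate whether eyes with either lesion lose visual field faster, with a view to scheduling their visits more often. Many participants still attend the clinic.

The disinsertion labels need verification before modeling. Birefringence in the sclera can darken an intact laminar edge on conventional OCT, consistently enough that every reader marks it. Counting those eyes as damaged could distort the association with field loss.

Participants with peripheral gaps will be invited for a dense scan with polarization-diversity detection and balanced reference powers. From the complex channels E1 and E2, we will first relocate the baseline gap in |E1 + E2|², then inspect that slice in |E1|² + |E2|², cross-checking en face. Gaps that fill will be relabeled as artifacts. Unshadowed gaps that remain will be retained, although a rescan cannot prove what was present five years ago.

Untested gaps will be reported, with the device name, as "suspected defect, birefringence artifact not excluded." Central holes and peripheral gaps will enter as separate predictors. We will refit while relabeling increasing shares of untested gaps, and state when the scheduling advice would change. Most gaps are probably real, but the error rate is too poorly known for a fixed correction.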